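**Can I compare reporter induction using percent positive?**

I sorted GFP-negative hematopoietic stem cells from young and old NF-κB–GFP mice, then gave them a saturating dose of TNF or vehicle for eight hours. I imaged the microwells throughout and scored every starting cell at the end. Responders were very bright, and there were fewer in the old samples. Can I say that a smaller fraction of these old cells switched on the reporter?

**Best answer:** Yes. That percentage can mislead when you infer basal signaling from freshly gated stem cells, since weak chronic activity may be invisible and strongly activated old cells may already have differentiated out of the gate. You scored every starting cell after a strong stimulus, so no responder could disappear from your count.

Divide positive cells by starting cells, subtract each mouse's vehicle value, and compare ages with mice as the replicates. Describe the result as TNF-induced reporter activation among initially negative cells.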